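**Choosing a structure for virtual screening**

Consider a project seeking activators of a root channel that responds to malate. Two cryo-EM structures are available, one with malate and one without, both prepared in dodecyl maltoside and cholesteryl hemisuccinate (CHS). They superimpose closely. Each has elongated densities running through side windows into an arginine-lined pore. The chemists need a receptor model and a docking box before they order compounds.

The usual approach is to take the sharper structure, delete its lipids and dock. That risks selecting compounds against a blocked state favored by the purification. CHS can rest its sterol in a side window and place its succinate on the arginines that bind malate. Because it accumulates in micelles, even abundant malate may fail to displace it.

Settle the receptor's state before screening. Look for sterol head groups touching the binding residues, remembering that malate elsewhere in the pore does not exclude competition. Then take the decisive step: prepare protein with no CHS from extraction onward, holding other conditions constant, and image it with and without malate.

Classify each dataset on the pore and windows without imposing symmetry. Judge classes by lipid contents and side chains, since backbones may differ by only about 1 Å. If an unplugged, malate-bound class emerges, center the box on its ligand sites, and verify the contacts by mutagenesis and patch clamp.

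This behavior is supported by only one channel. If omitting CHS changes nothing, seek an activated receptor using bilayers and voltage.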